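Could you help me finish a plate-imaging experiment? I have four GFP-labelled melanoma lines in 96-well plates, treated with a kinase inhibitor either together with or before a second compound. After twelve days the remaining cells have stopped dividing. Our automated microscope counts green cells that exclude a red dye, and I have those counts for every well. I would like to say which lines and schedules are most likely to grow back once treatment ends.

Wash replicate plates and keep imaging them. An arrested cell can stay green and exclude dye after losing the ability to divide, while a nearly empty well can refill from a few competent cells. Your current ranking could therefore be backwards.

For each line and schedule, follow independently treated wells in drug-free medium, alongside inhibitor-only controls. Set a deadline, check weekly, and confirm that expanding populations survive replating. Divide the wells that regrew by the wells followed, attach a binomial interval, and compare those fractions. Describe negatives as not regrown by that day.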